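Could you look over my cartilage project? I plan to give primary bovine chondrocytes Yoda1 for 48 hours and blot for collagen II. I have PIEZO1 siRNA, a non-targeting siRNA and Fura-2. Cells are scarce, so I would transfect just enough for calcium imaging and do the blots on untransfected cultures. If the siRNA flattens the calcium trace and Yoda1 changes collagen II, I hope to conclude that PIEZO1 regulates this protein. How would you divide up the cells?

Put enough transfected cells aside for the 48-hour blot, because your conclusion rests on it. A flat calcium trace confirms only that the immediate response is gone. In the breast cancer line MDA-MB-468, pooled PIEZO1 knockout eliminates that response but only partly undoes Yoda1's later effects on vimentin and E-cadherin protein. Elsewhere, slow responses often fall away when PIEZO1 is lost. Findings vary among laboratories, so your chondrocytes need their own test.

Split one cell preparation four ways, pairing each siRNA with vehicle and with your working Yoda1 dose. Harvest all four together at 48 hours. Work out how far Yoda1 moves collagen II from its vehicle level under each siRNA, and attribute to the channel only the response lost on knockdown. If the reversal is partial, say so.

Because siRNA rarely clears all the protein, a surviving response stays unassigned. Should you want to argue that it is off-target, first see whether it persists in validated null clones, which may require a clonable chondrocyte line. For this preparation, give the four blot groups priority.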